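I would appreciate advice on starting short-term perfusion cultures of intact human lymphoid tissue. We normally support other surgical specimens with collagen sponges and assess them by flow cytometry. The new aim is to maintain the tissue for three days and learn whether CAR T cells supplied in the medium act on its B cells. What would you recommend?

Set the pieces in 0.5% agarose at 40 °C and perfuse the cooled gel. Your customary sponges let lymphocytes rinse away and keep fewer cells alive.

Introduce the CAR T cells at 24 hours with the tissue still embedded. Although the mesh should theoretically block them, a small number enter, and B cells decline measurably by 72 hours. Use matched tissue with untransduced cells as your reference.

Only one laboratory's experience supports this, so gauge the benefit yourself by checking viability and the share of cells remaining in the tissue.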